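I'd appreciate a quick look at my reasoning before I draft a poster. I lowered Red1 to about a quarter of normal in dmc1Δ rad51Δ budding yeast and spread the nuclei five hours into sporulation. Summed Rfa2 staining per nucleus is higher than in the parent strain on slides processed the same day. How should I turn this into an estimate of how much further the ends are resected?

Your totals combine RPA on resected DNA with any large clumps in DAPI-poor spaces. Clumps form without resection and are commoner at low Red1, so brightness cannot give you length.

Stain rad50S controls at both dosages, since they make unresected breaks. Use them to define clumps by size and low DAPI. Count clumps separately, keep their nuclei, and measure only chromosomal foci and tracks. Corrected controls should approach baseline.

That masking is unvalidated, so judge length by hotspot Southern, quantifying bands above the parental fragment as a lane fraction minus time zero.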